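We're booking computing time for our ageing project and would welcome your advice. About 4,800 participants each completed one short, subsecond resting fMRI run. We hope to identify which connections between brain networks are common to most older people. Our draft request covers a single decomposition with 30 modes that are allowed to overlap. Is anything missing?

Budget for stochastic PROFUMO runs with 100 and 150 modes as well. At 30, parts of a network that fluctuate differently must share a time course, which likely adds misleading, person-specific connections. The larger models represent those parts with extra overlapping modes while leaving the main networks intact. Despite your short runs, you should get sparser matrices with substantially more in common.

Allow time to inspect which modes actually contain brain signal. Only around 40 may survive under classic PROFUMO, and adopting the newer software is not always enough to preserve more.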